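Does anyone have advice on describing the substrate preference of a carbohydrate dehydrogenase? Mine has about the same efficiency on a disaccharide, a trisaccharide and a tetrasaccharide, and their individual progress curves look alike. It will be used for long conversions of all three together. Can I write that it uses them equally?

Incubate the three together under your intended conversion conditions, and measure every sugar and acid before making that claim. Substrates that behave alike separately can be consumed unequally when combined, with longer ones leading. This is documented only narrowly, so your enzyme could differ.

Use calibrated chromatography on samples taken midway, because everything looks equal at completion. With f as each sugar's converted fraction, ln(1 − fA)/ln(1 − fB) should stay at one, within error, if consumption is equal. Also make sure that each sugar lost reappears as its own acid, since stray hydrolases can imitate a preference.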